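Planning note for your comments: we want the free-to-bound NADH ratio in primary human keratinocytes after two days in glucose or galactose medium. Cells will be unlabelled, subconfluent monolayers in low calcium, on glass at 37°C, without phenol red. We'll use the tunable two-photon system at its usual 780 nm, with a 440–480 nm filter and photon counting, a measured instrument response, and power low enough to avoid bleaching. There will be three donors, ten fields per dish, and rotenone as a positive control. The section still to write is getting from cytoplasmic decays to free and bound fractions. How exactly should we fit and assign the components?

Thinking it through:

The familiar treatment is two exponentials, with about 0.4 ns assigned to free NADH and 2 to 3 ns to bound. That assignment fails if many photons come from something else, so what else emits here? The filter largely excludes flavins, there is no dermal collagen, and melanin should be minor without melanocyte carryover.

Keratin is harder to dismiss. Even undifferentiated keratinocytes in low calcium are full of keratins 5 and 14, and keratin autofluorescence overlaps this window with a nanosecond decay. A cytoplasmic mask cannot remove it. Meanwhile, NADH excitation has fallen considerably by 780 nm, making such background more important. I think there is a substantial risk that it would be counted as bound NADH, though I cannot predict its share. A smaller NADH pool in galactose could then look like increased binding. Rotenone would still shorten the decay, so that control would not expose the problem, and a free third exponential is unlikely to separate it reliably.

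I would therefore make two changes: tune to about 740 nm, and measure the residual decay in sister dishes for each donor and medium after maximally oxidising NADH with FCCP. That residual includes surviving NAD(P)H, so it approximates an upper limit on background.

Then I would pool cytoplasmic photons per cell, aiming for at least 10,000, and fit two exponentials plus a constant offset by Poisson maximum likelihood, convolving with the instrument response and allowing for incomplete decay. The short amplitude divided by the long amplitude gives the ratio, and each divided by their sum gives the fractions. I would refit with the measured residual included as a fixed term. Only if the medium effect survives both fits would I report it as a change in apparent free-to-bound NAD(P)H, since NADPH contributes too.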